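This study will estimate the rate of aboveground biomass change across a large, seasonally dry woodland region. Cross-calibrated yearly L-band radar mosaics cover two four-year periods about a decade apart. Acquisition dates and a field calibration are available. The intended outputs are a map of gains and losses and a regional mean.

Each satellite path in a mosaic carries its own offset, so an anomalous acquisition stands out from its neighbours in the year pairs that include it. Such offsets may track soil moisture only weakly, probably partly through provider adjustments, making moisture correction unreliable.

Accordingly, every early year will be differenced against every late year. Locally extreme path combinations will be discarded, and years will enter each period's mean in proportion to their remaining pairs, pixel by pixel. Bias shared by an entire period escapes this screening, so stable sites will be inspected separately.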